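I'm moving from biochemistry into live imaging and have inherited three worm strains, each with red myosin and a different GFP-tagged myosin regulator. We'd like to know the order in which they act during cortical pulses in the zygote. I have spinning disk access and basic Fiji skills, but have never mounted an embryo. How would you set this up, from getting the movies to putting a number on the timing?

I'd film each strain in two colours and time each regulator against myosin, which then serves as the common clock. First check that the strains carry the same myosin tag and produce healthy embryos.

Cut a few gravid young adults open in about 5 µl of egg buffer on a coverslip, invert it onto a fresh 2% agarose pad, and seal with Vaseline. Alternatively, 20 µm beads as spacers give more reproducible compression. Look for one-cell embryos with a ruffling surface, before the pronuclei meet, since pulses are clearest during polarity establishment. That lasts only about ten minutes, so spend an afternoon practising.

Use a 60x or 100x oil objective and focus on the cortex nearest the coverslip. Start with one plane, 100 to 200 ms per channel, and one image pair per second for three to five minutes, at a steady 20 to 22 °C. Keep laser power low and confirm that embryos divide afterwards. Aim for ten embryos per strain over several days.

In Fiji, subtract background and choose five to ten isolated pulses per embryo using only the myosin channel. Measure both channels in a circle about 3 µm across, moving it with the pulse because the cortex flows. Keep it small, since a regulator that gathers from the surrounding cortex can look flat in a larger region. Scale each trace from zero to one and interpolate the time at which it rises through half maximum. The green time minus the red time is your lag, with negative values meaning the regulator leads. Cross-correlation helps with noisy traces, but blends rise and decay.

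Average within each embryo, then compare strains with 95% confidence intervals, counting embryos as replicates. Expect lags of a few seconds, so correct for the delay between channel exposures. If two regulators are too close to separate, image faster or put them in one strain in different colours. This gives you the order of arrival, and to test the order of action, deplete one by RNAi and see whether the others still pulse.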